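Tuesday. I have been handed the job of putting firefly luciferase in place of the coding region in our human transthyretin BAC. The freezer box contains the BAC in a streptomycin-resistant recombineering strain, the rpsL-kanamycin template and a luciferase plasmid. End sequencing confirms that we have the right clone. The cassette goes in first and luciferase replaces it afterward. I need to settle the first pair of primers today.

My instinct is to match the gene's direction, since the cassette brings its own promoter and leaves later. But bacteria must maintain that intermediate, and at this locus the same direction can leave nothing stable. I will reverse it. My forward primer is the 50 sense bases before the start codon, then the reverse complement of the cassette's last 24 bases (the kanamycin end). My reverse primer is the reverse complement of the 50 bases after the stop, then the cassette's first 24. Luciferase itself will still face the gene's way.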